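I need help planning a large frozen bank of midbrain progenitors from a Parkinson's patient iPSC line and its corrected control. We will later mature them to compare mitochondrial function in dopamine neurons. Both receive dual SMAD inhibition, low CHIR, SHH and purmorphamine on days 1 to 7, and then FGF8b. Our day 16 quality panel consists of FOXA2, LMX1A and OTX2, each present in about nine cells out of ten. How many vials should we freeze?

Measure EN1 before sizing the bank, because your panel may overstate how many cells have midbrain identity. All three markers can be widespread while EN1 remains low after only a week of purmorphamine. You could end up comparing mitochondria in the wrong neurons.

Stain both lines for EN1 with LMX1A. If most nuclei carry both, keep your recipe. Otherwise, compare it with 2 µM purmorphamine maintained over days 1 to 16, using at least three differentiations per line and identical remaining conditions, including harvest day. Extension can markedly increase EN1 without altering your existing panel, although the evidence is too limited to skip this check.

Select a common schedule that reliably maximizes the double-positive fraction, preserves FOXA2 and OTX2 co-expression, and keeps GBX2 and KROX20 low. Then freeze, thaw and mature a pilot lot, and count TH/EN1/FOXA2-positive neurons obtained per vial.

For each line, divide the number of those neurons you need by that yield, round up, and add a reserve. Spread the vials across independent differentiations. Extra vials cannot compensate for poor purity in a whole-well assay.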